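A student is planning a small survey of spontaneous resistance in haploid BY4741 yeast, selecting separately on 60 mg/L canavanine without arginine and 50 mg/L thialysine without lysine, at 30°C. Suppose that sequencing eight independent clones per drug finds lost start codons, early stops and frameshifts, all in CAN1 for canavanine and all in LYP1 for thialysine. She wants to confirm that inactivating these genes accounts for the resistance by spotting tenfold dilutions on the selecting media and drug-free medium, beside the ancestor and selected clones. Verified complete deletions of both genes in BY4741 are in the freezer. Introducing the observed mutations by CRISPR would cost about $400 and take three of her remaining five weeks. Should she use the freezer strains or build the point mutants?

A spot grows on these plates when too little toxic analog gets into the cells to stop them. Can1 imports canavanine and Lyp1 imports thialysine, so losing either permease should give the corresponding resistance. Her claim is that inactivation is sufficient, and a complete deletion tests that directly.

Could the selected alleles do something a deletion would not? I would wonder about that with missense changes, which can alter a transporter's specificity. Lost starts, early stops and frameshifts, however, all point to loss of function. An occasional allele might retain some activity through downstream initiation, but that would tend to show as weaker resistance beside the deletion.

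Could a second mutation be producing the growth? Rebuilding the alleles would separate them from their backgrounds, but eight independent clones per drug hitting the expected gene make a different shared cause very unlikely. The deletions also supply a background that never went through her selection, and a clone that outgrew its deletion would flag a possible extra contribution.

Could the freezer strains grow or fail for an unrelated reason? They share the BY4741 background, and standard deletion markers do not confer resistance to these analogs. BY4741 makes its own arginine and lysine, so losing the permeases will not starve it on the dropout media. A general growth defect or uneven inoculum would show on the drug-free plate, and inactive drug would show as growth of the ancestor. Her design already covers these.

I can't see anything relevant to her claim that $400 and three of five weeks would add. I am highly confident that she should use the freezer deletions and run the spotting as planned.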